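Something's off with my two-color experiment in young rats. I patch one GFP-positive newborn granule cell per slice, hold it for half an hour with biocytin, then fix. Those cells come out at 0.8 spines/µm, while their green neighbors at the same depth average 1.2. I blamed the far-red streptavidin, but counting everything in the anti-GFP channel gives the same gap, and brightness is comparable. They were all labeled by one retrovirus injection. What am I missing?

The likeliest culprit is the recording itself. Young granule cells filled in slices can show fewer spines however bright the label, possibly because newly formed spines retract. Your controls largely exclude detection, and the neighbors went through the same slicing, but only the patched cell had half an hour of dialysis and a pipette pulled off it.

- Whole-cell washout or injury can shrink or remove spines, and small young cells dialyze quickly. Fill for about five minutes, though even that may not prevent the loss. Check the internal's osmolarity, use fresh ATP and GTP, keep biocytin near 0.2%, and withdraw slowly. Beading or rising holding current would point to injury.
- You may be picking less mature cells. One injection labels cells that mature at different rates, and infected progenitors keep dividing. Compare soma position, dendritic length and branching in your existing images.
- You may be sampling different segments, since neighbors are harder to trace and spiny branches catch the eye. Match distance from the soma and count with the biocytin channel hidden.

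To separate these, choose your targets as usual, then randomly assign them to pipette approach only, a brief fill, or the full 30 minutes, fixing all at the same elapsed time. A deficit that appears after break-in or grows with recording duration implicates patching, whereas low counts after approach alone suggest selection or mechanical damage.

Since anti-GFP already resolves the spines, you can take your densities from unpatched cells and use the patched ones for physiology. Just don't pool them. If you need absolute densities, check the neighbors against perfusion-fixed cells matched for age and dendritic layer, since slicing may cost spines too.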